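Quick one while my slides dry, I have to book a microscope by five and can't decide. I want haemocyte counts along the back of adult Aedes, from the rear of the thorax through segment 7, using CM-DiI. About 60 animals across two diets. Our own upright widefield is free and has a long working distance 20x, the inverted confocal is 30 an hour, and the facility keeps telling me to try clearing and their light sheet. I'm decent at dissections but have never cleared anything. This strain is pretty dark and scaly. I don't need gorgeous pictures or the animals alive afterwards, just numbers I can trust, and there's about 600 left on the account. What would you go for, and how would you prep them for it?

Book your widefield. Count the rear thorax and segment 1 in the intact animal, because cut flight muscle takes up CM-DiI and hides nearby haemocytes. Then dissect for segments 2 to 7, imaging from the inside so the dark cuticle and scales sit behind the cells. I'd skip clearing, as pigment would still block light and many protocols strip lipophilic dyes.

- Inject cold-anaesthetised adults low in the side of the thorax with about 0.4 µL of 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS. Mix it just before use, because the dye precipitates.
- Allow 20 minutes at rearing temperature, chill, and gently brush off the dorsal scales. Restrain back up, wings aside, without squashing the thorax, and promptly image through the cuticle.
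- Inject 4% formaldehyde and leave for 10 minutes to fix the cells in place.
- Detach the abdomen, open along both pleura, and lift away the ventral wall, gut and gonads.
- Fix for another 10 minutes, rinse without detergent, and mount inside up in aqueous medium.
- Take short 20x stacks, about 2 µm apart, that day. Count DiI-positive cells with a nucleus by segment, blind to diet.

Try five animals first, including both diets, since extra fat body could hide cells in one group, and then mix diets within every batch. Your dark cuticle may hide cells in the intact view, so check visibility in both diets and report those counts separately. Your 600 buys 20 confocal hours, so spend two checking counts on those pilot mounts. If only the clusters by the heart disagree, use the confocal for just those regions.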